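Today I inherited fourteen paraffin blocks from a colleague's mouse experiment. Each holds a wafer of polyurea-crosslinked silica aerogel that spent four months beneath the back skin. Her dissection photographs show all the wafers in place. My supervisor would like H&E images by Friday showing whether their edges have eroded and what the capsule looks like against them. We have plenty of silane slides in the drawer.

I will leave those in the drawer and mount on egg albumin-coated glass. The wafers should come through wax processing and cutting, but they would probably wash off silane early in staining, just as they would off Superfrost or poly-L-lysine. I would end up photographing empty capsules that say nothing about erosion. Albumin should hold them throughout H&E and coverslipping. With so little evidence available, I will try one section first, making sure the wafer is there both before dewaxing and on the finished slide.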